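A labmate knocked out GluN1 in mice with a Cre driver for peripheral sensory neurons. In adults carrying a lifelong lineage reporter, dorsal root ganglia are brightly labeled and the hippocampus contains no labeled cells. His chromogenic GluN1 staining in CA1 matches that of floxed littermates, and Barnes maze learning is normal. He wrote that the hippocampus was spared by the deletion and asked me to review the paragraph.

A quick verdict of "spared" would miss mosaic deletion if Cre had been active in CA1, since nearly normal staining and behavior can conceal many neurons without NMDA currents. That situation calls for scoring cells individually by recording. Here, however, the lineage reporter marks no hippocampal cells while clearly working in the ganglia. It registers past Cre activity after a single recombination event, whereas knockout requires two. His reading is sound, and recordings are unnecessary. He should keep the sentence, show the reporter beside the stain, and report maze performance as normal.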